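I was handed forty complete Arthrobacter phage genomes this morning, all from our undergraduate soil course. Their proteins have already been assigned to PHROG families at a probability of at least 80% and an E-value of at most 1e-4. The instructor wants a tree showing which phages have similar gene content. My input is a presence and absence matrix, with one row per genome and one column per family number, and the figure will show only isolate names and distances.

A hasty reading would turn these matches into claims about function, and a misnamed family would make those claims wrong. If I were describing proteins, I would let a duplicated role, neighbors and structure overrule a label, as with phrog_800, the supposed small terminase that is probably a kinase. But my matrix uses only family numbers. Renaming a family would change no cell and no distance, and membership is exactly what the scores support. I will calculate Jaccard distances and cluster the genomes as usual, without any structure searches.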